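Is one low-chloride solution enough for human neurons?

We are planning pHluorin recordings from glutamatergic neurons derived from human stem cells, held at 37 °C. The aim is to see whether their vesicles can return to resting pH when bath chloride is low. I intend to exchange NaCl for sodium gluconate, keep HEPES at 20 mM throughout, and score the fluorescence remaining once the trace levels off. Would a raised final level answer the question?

Best answer: A raised level in that solution would not establish a need for chloride. In mouse hippocampal cultures at room temperature, gluconate with 20 mM HEPES strands glutamatergic vesicles around pH 6.3, when they should reach about 5.6. They get all the way there at the same low chloride if HEPES is cut to 5 mM or the substitute is methanesulfonate. Only a slower approach remains. Holding HEPES constant misses this, since vesicles in normal chloride cope with the higher buffer perfectly well.

For warm human neurons, treat that behaviour as something to anticipate and test. Make up gluconate in 5 mM HEPES, methanesulfonate in 25 mM HEPES, and a chloride saline for each of those buffer levels. Switch shortly before recording, scale each trace to its value at the end of stimulation, and fit the level at which it settles.

If recovery is incomplete in every substituted solution, look at vesicle retrieval and free calcium before interpreting it. Otherwise, base your claim on whatever change survives in both new comparisons.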